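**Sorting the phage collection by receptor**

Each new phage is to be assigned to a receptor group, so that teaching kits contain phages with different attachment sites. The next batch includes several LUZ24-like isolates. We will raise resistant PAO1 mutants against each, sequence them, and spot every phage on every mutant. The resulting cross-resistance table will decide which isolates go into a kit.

The table depends on having true receptor mutants. Some LUZ24-like phages kill PAO1 too weakly in LB to select any, although in acetate minimal medium they clear it and select mutants lacking the receptor Psl.

1. **Prepare two media.** Use LB (Lennox) and MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride. Keep both, since some O-antigen phages kill better in LB.
2. **Compare killing for each phage.** Findings vary among labs, and the effect is known for just two related phages in one PAO1 background. Inoculate triplicates at 10⁵ CFU/mL, with one phage per cell or none. Record OD600 hourly for 24 hours at 37°C.
3. **Choose the medium.** Infected cultures should stay clear or lyse while controls grow, and later regrowth is acceptable. Begin with LB if both qualify, and try other conditions if neither does. This choice matters most, because weak killing leaves sensitive cells dominant.
4. **Select.** Grow the parent in that medium to OD600 0.5. Mix about 10⁵ cells with 10⁸ PFU per 200 µL well, seal, and shake at 37°C for 36–48 hours.
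5. **Purify.** Streak survivors from separate wells three times to obtain independent clones, then retest resistance. Staying in one medium works, though it has no demonstrated advantage. Expect turbid plaques on the parent.
6. **Verify.** Sequence clones alongside the parent, then test adsorption and complementation, since resistance can arise without receptor loss.

Why the medium matters is unsettled. Exponentially growing cells carry much less surface Psl in LB, which may limit killing. However, an O-antigen-deficient *wzy* mutant is killed in LB without extra Psl, so altered shielding or slower growth could instead account for clearing in minimal medium. Growth curves cannot separate these explanations, and the procedure is the same under each. Choose by killing rather than Psl level, and build the table from verified mutants.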